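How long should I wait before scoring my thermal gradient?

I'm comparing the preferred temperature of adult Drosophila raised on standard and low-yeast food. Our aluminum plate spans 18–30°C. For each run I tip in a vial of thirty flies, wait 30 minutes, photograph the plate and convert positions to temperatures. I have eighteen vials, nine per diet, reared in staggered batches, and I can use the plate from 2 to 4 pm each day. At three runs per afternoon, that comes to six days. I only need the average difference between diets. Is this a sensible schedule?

Best answer: Yes, keep your 30 minutes and your six afternoons.

That wait would be wasteful if you were testing flies one at a time. A lone fly settles in about three minutes, so a single reading then gives much the same answer as one at 10 or 20 minutes. Borrowing the group timing for individuals costs most of the throughput and stretches testing across hours in which preference is rising.

You, however, release thirty flies together. The customary 20–30 minutes comes from exactly that kind of assay, and quick settling by solitary flies does not show that a crowd reaches its final distribution equally fast. Since you want a diet average, you also have no need to switch to individuals.

Run it as you planned:

1. Let the gradient stabilize, and measure the surface at several positions with a contact probe. Keep the lighting steady, the room near 25°C and the humidity at 50–65%.
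2. Check that the walls and lid are coated with Fluon, so the flies stay on the surface you measured.
3. Release one vial, using flies of the same age and sex in every run, and leave them undisturbed for 30 minutes.
4. Take the photograph, convert each position to a temperature, and calculate the mean for that run.
5. Remove the flies, clean the plate and recheck the gradient. With ten minutes for this, three runs fill your two hours.
6. Alternate the order between days, running standard, low-yeast, standard on one afternoon and the reverse pattern on the next. Each diet then occupies each time slot three times, which balances the daily rise in preference.
7. Compare the diets using run means, allowing for day and time slot. You have nine replicates per diet, because flies sharing a vial and a plate are not independent.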